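Dark clumps can appear in a culture of phage-burst bacteria even when the strain cannot make biofilm matrix, possibly because released polymers push cells together. Software that scores every dark object calls them biofilm and hides the mutant's defect. A matrix stain tests what they really are.

In general, a system that has lost the ability to build something may still produce an object of similar shape.

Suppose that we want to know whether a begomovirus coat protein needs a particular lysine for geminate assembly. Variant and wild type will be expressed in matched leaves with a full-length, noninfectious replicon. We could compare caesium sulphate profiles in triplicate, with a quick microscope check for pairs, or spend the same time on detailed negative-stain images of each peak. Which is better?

The quick check accepts any pair, much as the software accepts any clump. The counterpart of the matrix-free clump is the double, two isometric shells side by side. With full-length DNA, a protein incapable of forming the geminate interface can make abundant doubles that band like wild type, so all three gradients could suggest that an essential lysine is dispensable.

Choose the detailed images. Bacterial clumps can often be excluded by size, but here the distinguishing mark is the junction. Working blind, count a pair as geminate only when a straight line divides it across its entire width. Tally doubles, singles and doubtful particles separately, and compare the geminate fraction with that of wild type.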